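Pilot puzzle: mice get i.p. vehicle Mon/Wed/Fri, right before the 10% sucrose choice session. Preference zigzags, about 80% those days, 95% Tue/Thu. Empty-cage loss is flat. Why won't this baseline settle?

My best bet is that the injection itself is making the mice drink extra water, and the days off are keeping them from habituating. Even saline can do this in well-handled mice, probably through stress. Check the raw volumes first. Going from 95% to 80% takes either nearly five times as much water or a loss of almost four fifths of the sucrose intake, and with 10% sucrose a little extra water is much more plausible.

1. If water is up and sucrose roughly steady, inject before sessions on consecutive days. The response should fade over several sessions, though how much spacing matters beyond the number of injections is uncertain. Also check for a hypertonic vehicle. DMSO, propylene glycol and PEG can add a large osmotic load (10% DMSO alone is several times plasma osmolality), as can a saline or PBS dilution error. If that applies, remake it, reduce the cosolvent as far as solubility allows, and inject 5 mL/kg rather than 10.

2. If sucrose is well down, suspect abdominal discomfort or rough restraint, especially if the mice sit hunched or are slow to start drinking. Use room-temperature solution near neutral pH and a fresh 27 to 30 gauge needle, and wait 20 to 30 minutes before offering bottles. Stress usually fades over several daily injections, whereas irritation tends to persist.

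3. If water is up erratically, consider spills from handling cages on injection days. Your flat empty-cage loss excludes this only if those cages are opened and moved in the same way. Mount the bottles last.

Also check the side schedule. If you swap bottles daily and restart each Monday, sucrose sits on the same side every injection day, and a side bias could produce the same zigzag.

If daily injections don't settle it within about two weeks, split the mice among vehicle, commercial 0.9% saline and handling only, with sides balanced, and rotate over three sessions including a Tuesday or Thursday. A dip with vehicle alone implicates the formulation, a dip with both injections implicates the needle, and a dip in everyone points to handling.

Start drug once water and preference on injected days are back in the Tue/Thu range for about three consecutive sessions. Steady sucrose intake and normal rest days don't show habituation. Keep injecting daily up to the drug day, use the last vehicle sessions as baseline and include a concurrent vehicle group. If the dip persists and the vehicle can't change, lengthen the interval with water available, or try voluntary oral dosing, and compare drug days only with vehicle days.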